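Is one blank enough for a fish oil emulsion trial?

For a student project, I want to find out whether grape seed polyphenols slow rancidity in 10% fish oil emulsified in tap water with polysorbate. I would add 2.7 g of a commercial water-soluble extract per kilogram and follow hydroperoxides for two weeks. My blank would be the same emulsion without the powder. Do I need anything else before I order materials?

Check what the powder does to the pH of your water phase, and add a second blank adjusted to that value. You have 2.7 g in about 0.9 L, so dissolve 3 g/L in your tap water with its polysorbate. Use a calibrated meter to read this alongside the same liquid without powder.

The word "polyphenols" on a label doesn't tell you the pH of the whole preparation. Tea catechins are very weak acids, yet about 0.2% of a commercial green tea extract takes the water in milk-free margarine from almost pH 8 to slightly above 4. Whether your grape seed product does anything similar is an open question, and the answer also depends on your tap water's alkalinity, so treat its pH as unknown until you have that reading.

Any shift matters because acidity generally increases the solubility of iron and copper, which take part in fat oxidation. With a single blank, you would attribute any effect of pH to the polyphenols. Order enough for three emulsions: extract, plain blank, and a blank brought to the extract's pH.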